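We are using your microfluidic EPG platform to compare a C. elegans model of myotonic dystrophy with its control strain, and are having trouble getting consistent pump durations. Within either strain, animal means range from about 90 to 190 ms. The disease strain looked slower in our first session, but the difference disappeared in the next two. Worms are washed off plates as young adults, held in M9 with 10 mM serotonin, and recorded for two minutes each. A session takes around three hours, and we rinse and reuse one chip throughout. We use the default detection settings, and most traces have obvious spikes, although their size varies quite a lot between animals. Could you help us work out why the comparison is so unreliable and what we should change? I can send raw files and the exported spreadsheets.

My best bet is that serotonin exposure and time off food are drifting over the three hours. Pump duration varies with pumping rate, so recording one strain first could create a false difference. I would check these in order.

1. Plot duration against recording time and pump rate for each session. A trend shared by both strains suggests timing. Use fresh serotonin, and stagger small batches so that each worm is recorded after 10 to 20 minutes in it.

2. Inspect the detection marks on five traces from each extreme. Small spikes can be missed or mispaired, so if hand measurements disagree, adjust the thresholds and reanalyse everything with one rule. Tight age synchronisation helps, because fit in the channel affects amplitude.

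3. Look for increasing noise or falling amplitude through the session. If fresh worms look better in a new chip, replace chips more often, and clear bubbles and debris between animals.

Next time, alternate strains blind, allow a minute to settle, and record about 15 to 20 animals per strain on each of at least three days. Compare per-animal medians with day as a blocking factor. The first result may not be real, so treat it as unconfirmed.

Please do send the spreadsheets and those extreme raw traces, with recording order and time in serotonin.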